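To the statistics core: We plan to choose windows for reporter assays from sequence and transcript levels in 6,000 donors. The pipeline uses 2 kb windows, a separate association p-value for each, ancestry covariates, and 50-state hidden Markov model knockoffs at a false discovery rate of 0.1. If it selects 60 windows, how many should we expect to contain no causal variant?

The estimate depends on synthetic controls for tests that each ignore their correlated neighbours. Such tests credit a candidate with its neighbours' effects, and controls that reproduce the correlations too weakly get less of that credit. Your null windows would then outscore their knockoffs too often, making the obvious answer, six, optimistic.

Probably for this reason, your generator can overshoot its target with marginal p-values, even at 50 states and for both common and rare variants. No general correction factor is available.

We suggest switching to sequential regression knockoffs, which stay on target in simulation, and testing them together with your score. We would simulate hundreds of traits with known causal variants and realistic effects on your donors' genotypes, run the full pipeline, and average the false fraction, scoring empty lists as zero. Expect roughly six only if that confirms the target. Otherwise, plan around the simulated rate.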